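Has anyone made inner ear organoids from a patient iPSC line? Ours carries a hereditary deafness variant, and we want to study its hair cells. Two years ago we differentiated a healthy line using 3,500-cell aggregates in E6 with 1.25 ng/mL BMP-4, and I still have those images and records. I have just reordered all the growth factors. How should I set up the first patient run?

Start with a BMP-4 series, because your old concentration belongs to your old lot. Healthy lines tend to share a dose when the lot stays fixed, whereas a new preparation is said to need as much as 20 ng/mL. That sixteenfold jump is poorly documented, but it means that merely doubling or quadrupling your dose could miss.

Give both your healthy and patient lines 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL on day 0. On day 3, image roughly ten aggregates per condition and average three measurements of the outer epithelium on each. For the healthy line, take the dose with a mean closest to 36 µm, expecting an SD near 6 µm. More BMP-4 thins the layer.

That number is untested in disease lines, and labs have had mixed results generally, so check it yourself. Grow several doses to day 21 and stain for CDH1, TFAP2A, SOX10, SOX2 and SIX1. Whichever patient condition makes the best otic vesicles, use its day 3 thickness as that line's future target.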